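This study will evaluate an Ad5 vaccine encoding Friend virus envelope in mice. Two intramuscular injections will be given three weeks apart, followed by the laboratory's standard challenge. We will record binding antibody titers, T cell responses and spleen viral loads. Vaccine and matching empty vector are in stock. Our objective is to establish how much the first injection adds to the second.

**Allocation.** Mice will be randomized to vaccine/vaccine (A), buffer/vaccine (B), empty vector/vaccine (C) or buffer/buffer (D), with dose, route and timing matched. D provides the challenge baseline.

**Primary analysis.** The prime's total effect will be A − B in mean log titer. C is unsuitable as the main reference because Ad5 pre-exposure ordinarily suppresses responses to encoded antigens, making A − C exceed the total benefit.

**Secondary analyses.** We will partition the total into antigen (A − C) and vector (C − B) components. Friend virus antibodies can rise after prior Ad5, in which case A − C would understate the benefit. This exception is unexplained, rests on limited evidence and is inconsistent between laboratories. We will therefore check C − B with two-sided tests and confidence intervals for antibodies, T cells and viral load individually. Higher titers will not be taken as proof of protection.

**Quality checks.** Anti-Ad5 serology will verify exposure. Undetectable virus in A and C will not count as equivalence. Envelope has no known CD8 epitope, so negative CD8 assays cannot demonstrate suppression.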